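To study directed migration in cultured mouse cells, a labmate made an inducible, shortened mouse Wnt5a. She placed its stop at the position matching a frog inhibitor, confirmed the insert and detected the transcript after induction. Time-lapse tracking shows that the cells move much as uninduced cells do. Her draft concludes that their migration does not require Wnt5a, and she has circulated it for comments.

Most people would copy the frog endpoint too, but the resulting protein may barely inhibit. Even with a native ending and the conserved cysteine, orthologs can favor different cuts. That evidence comes from Wnt11, so test Wnt5a directly. Express the aligned version, one about 12 residues shorter and another neighbor under matched induction, without added tails. Blot a common epitope, correct for loading and compare with full-length Wnt5a. Select for good accumulation and inhibition in a readout that separates Wnt5a knockdown from excess, since either might disrupt migration. Then repeat the tracking.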